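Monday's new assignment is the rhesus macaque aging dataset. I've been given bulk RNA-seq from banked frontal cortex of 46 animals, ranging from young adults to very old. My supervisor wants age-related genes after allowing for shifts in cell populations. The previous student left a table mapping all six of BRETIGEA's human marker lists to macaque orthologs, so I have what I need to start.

These borrowed lists include oligodendrocyte progenitors (OPCs), whose markers barely correlate even in aged human cortex, where I'd keep just the other five types. Macaques could differ, and I'll get scores either way, so I need to test. For each type, I'll take the median correlation between marker pairs, reading about 0.1 as poor and 0.4 or more as workable. Next I'll rebuild each score 100 times from a random tenth of its top 500 markers (top 250 for OPCs). If the markers disagree and the rebuilt scores do too, that type won't enter my model.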